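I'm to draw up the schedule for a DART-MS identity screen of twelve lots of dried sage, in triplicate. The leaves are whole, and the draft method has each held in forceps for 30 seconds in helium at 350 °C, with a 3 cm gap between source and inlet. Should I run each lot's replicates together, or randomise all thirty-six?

Either order assumes that a sample is gone once I withdraw it. That fails when a fragile object stands exposed in a jet, because bits of it end up downstream and contribute to later readings.

With grouped replicates, leftover sage could make a lot look more consistent than it is. With random order, it could blur different lots together. And being whole is no protection: dried leaves can scorch and shed into the inlet, so they need containing just as powders do.

I'll randomise, but allow time to fold a fresh cone for every run from a 7 cm filter-paper disc, halved twice. Each gets 10 mg of leaf in its tip and is clamped shut, tip on the gas axis, at a fixed height. Vapours pass through and fragments stay put. I'll also book slots for empty cones at the start and after strong samples.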